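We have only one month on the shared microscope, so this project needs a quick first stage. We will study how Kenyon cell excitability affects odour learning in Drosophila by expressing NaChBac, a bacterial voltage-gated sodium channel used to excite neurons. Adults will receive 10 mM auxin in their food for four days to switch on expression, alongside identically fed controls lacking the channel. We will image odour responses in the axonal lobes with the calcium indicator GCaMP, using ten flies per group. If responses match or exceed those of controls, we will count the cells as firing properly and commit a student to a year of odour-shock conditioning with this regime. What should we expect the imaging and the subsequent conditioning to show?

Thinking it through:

NaChBac inactivates over hundreds of milliseconds, whereas a native sodium spike lasts a millisecond or two. One NaChBac event can therefore depolarize a cell roughly a hundred times longer than a spike. Kenyon cells have input resistances of a gigaohm or more, so just 30 pA of sustained current shifts the voltage by at least 30 mV. That is enough to produce a plateau that inactivates native sodium channels. Four days also allows ample time for compensatory loss of those channels, so expression may reduce normal spiking.

GCaMP would not reliably expose this. It reports calcium integrated over hundreds of milliseconds. A normal response of five to ten spikes supplies perhaps 10 to 20 ms of strong depolarization, while one plateau could hold calcium channels open at least ten times longer. Even at a fraction of the influx rate, the plateau could match or exceed the control signal. Lobe imaging also pools many axons, so the usual strong responses in 5 to 10% of cells could look like weak responses in half of them, although the latter would poorly distinguish odours.

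Auxin itself is a smaller concern because both groups receive the same dose. Sample size is also secondary. With 30% variation between flies, ten per group can detect a difference of about 40%, and adding flies would not separate plateaus from spikes.

Imaging may well show preserved or larger responses, and so pass the criterion, while the cells fire abnormally and conditioning is impaired. Abnormal firing seems more likely than not, though the size of any learning deficit is uncertain, and it could not be attributed simply to increased excitability. The year should not be committed on imaging alone. Whole-cell recordings from several Kenyon cells per group after the same four-day induction should first confirm fast, repetitive spiking, and a two-week conditioning pilot should show whether these flies can learn.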